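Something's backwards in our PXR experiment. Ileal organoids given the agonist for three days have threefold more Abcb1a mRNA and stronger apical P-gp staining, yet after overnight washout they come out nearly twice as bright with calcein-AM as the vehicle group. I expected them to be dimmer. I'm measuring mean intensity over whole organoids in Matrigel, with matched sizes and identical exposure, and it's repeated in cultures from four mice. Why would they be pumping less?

They may well be pumping more, but this measurement can't tell you either way. In Matrigel organoids the apical surface faces inward, so P-gp moves substrate into the sealed lumen. Whole-organoid intensity therefore counts exported dye along with retained dye. It also depends on the esterases that make calcein fluorescent, so the usual rule that dimmer means more efflux doesn't hold.

I'd consider these explanations, and the first two can act together:

1. The cells are making or retaining more calcein. PXR can induce carboxylesterases along with P-gp and can alter MRPs, which export calcein. The wall would be brighter, and the difference would persist with P-gp blocked. To see whether esterases are up in your cultures, compare initial calcein-AM hydrolysis rates in lysates per unit protein. Dividing by those rates or by an inhibited control won't reliably correct the signal, because hydrolysis competes with pumping for the same dye. Switch to a dye that needs no cleavage.

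2. Dye is accumulating in the lumen. Exported calcein-AM can be cleaved by esterases from shed cells and trapped there. Take confocal sections through the equator and measure the wall and lumen separately. A brighter lumen with an unchanged or dimmer wall supports this.

3. Leftover agonist is inhibiting P-gp. This is less likely after overnight washout, but lipophilic compounds can linger in gel. Test it by adding agonist to untreated organoids only during loading, and extend the washout if they brighten.

Start with your existing images, since a filled center versus a bright rim may give you a hint, although widefield blur can mislead. Then run both groups with and without 1 µM tariquidar, added 30 minutes before the dye. If P-gp is responsible, inhibition should reduce the luminal signal and narrow the gap between groups.

To measure efflux in intact organoids, I'd use rhodamine 123 at about 5 µM for 60 minutes and report the inhibitor-sensitive lumen-to-wall ratio. Analyze around 20 intact organoids per condition at similar depths, treating each mouse as the replicate. Image dye-free wells too, because luminal debris fluoresces green.

If the imaging remains ambiguous, dissociate the organoids and run rhodamine 123 efflux by flow with and without tariquidar. With the lumen gone, more P-gp should give a larger inhibitor shift, whereas with calcein-AM faster hydrolysis could hide it. Transwell monolayers are the better choice if you need directional transport rates.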